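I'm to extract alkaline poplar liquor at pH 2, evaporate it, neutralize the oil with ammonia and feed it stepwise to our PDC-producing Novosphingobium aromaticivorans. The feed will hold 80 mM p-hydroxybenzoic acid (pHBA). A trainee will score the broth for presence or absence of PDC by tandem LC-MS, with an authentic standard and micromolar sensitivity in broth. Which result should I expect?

Colored material might confuse an absorbance assay, but retention time and mass fragments will distinguish PDC from it.

More interesting is that I'm neutralizing an unselective extract. Every acid present brings a counterion, and enough counterions inhibit cells. This oil can need about four ammonium ions per pHBA, probably owing to other acids, and yield can drop to around a third. When yield matters, that calls for extracting at pH 5.5, back-extracting into water and checking the ammonium ratio.

To change a presence-or-absence score, though, inhibition would have to abolish conversion almost entirely. A third of the expected product is still millimolar, far above the detection limit. I expect a clear positive, so I'll make the oil at pH 2, feed it as planned and hand over the broth.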